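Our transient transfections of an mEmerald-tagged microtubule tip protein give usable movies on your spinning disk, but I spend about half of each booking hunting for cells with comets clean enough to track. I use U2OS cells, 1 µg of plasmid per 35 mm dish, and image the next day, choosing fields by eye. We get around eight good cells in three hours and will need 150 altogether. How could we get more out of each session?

I'd lower the expression first, since excess tip protein coats the microtubule lattice and obscures the comets. Try 100, 250 and 500 ng per dish, made up to 1 µg with empty vector so that transfection conditions stay the same. Compare them at 24 and 48 hours, as the later time often gives more dim, usable cells.

Then replace the hunting with a tile scan. Scan a few square millimetres at 20x or 40x with low laser power, mark cells in the brightness range that gives good comets, and revisit them at high magnification. The best cells are often barely visible through the eyepieces. With focus lock on, record each position in turn, typically for one minute at one or two frames per second. Finish each movie before moving, since cycling between positions is too slow for tracking.

For 150 cells, a stable pool is also worth starting now. Use lentivirus at low multiplicity, or select with your plasmid's marker, then sort for dim cells. It takes roughly three to four weeks, but most cells should then be usable. If the titration gets you to 25 cells per session, you can finish in six bookings without it.

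Whichever you choose, keep the method and brightness window the same across conditions, because tip protein levels can alter microtubule growth.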